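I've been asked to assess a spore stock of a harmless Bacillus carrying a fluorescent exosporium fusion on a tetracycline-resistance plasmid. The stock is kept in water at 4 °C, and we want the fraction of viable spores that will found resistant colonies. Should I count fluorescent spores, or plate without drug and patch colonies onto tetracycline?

Resistance testing gives me pause, because a preliminary check can pass while the finished article fails. Molded microchannels in water-softening plastic can look excellent and then flatten during sealing. With spores, over 99% retention can accompany many dark individuals, and consistent labeling calls for a dimmer, single chromosomal copy.

But that trap needs further steps between what I measure and what I claim. Here there are none, because founding a resistant colony is the very outcome requested. Whether the fusion ever reaches the surface is irrelevant, and microscopy would answer a different question.

I'll use the ordinary patch test. I'll spread dilutions on drug-free agar, transfer a few hundred colonies to tetracycline plates, and report the fraction that grow.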